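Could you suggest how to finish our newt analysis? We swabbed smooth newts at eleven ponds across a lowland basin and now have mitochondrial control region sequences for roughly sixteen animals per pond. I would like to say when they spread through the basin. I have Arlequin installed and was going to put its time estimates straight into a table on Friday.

Before making that table, lay each pond's fitted curve over its histogram of pairwise differences. Count the humps away from zero, then repeat with the ponds combined, since any pond can lose one by chance.

With two humps, the spatial model tends to date whichever dominates locally and may still pass. Ponds with identical histories can then differ severalfold in apparent age.

One consistent, well-fitted hump lets you report τ. If two keep appearing, compare your histograms with spatial simulations of single and successive expansions, and tabulate supported events separately as tentative dates.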